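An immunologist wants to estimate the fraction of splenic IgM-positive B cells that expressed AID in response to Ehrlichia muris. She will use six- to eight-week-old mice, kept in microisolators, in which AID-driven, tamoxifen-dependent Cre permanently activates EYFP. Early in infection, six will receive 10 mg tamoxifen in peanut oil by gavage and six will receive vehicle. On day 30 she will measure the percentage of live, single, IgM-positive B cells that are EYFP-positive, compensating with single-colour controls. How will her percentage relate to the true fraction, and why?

Suppose the percentage proves wrong even though compensation is clean and the vehicle mice are essentially EYFP-negative. Those controls exclude spillover and tamoxifen-independent recombination, but they cannot show which cells recombined while tamoxifen was present.

One possibility is that tamoxifen labelled cells expressing AID for reasons unrelated to Ehrlichia. Gut germinal centres are continuously active, and some of their descendants reach the spleen. To distort the answer, however, these would have to approach the infection-induced population in number. Young mice in microisolators have few spontaneous splenic germinal centres, most of their IgM-positive cells are naive and AID-negative, and labelling lasts only days. Against the large IgM response to E. muris, this background should be small. Uninfected mice given tamoxifen could quantify it.

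The much likelier unseen error is failure to label. A cell must contain enough Cre while the drug is available, and must then excise the stop cassette. Cells expressing AID weakly or briefly can escape, and those first expressing it after the drug clears are missed altogether. Because the response continues for weeks after an early dose, this loss is probably substantial, and missed cells look exactly like true negatives.

Her percentage will therefore most likely underestimate the fraction of day 30 IgM-positive B cells with a history of infection-induced AID expression. The EYFP-positive cells should mostly be genuine responders or their descendants, so the result is best reported as a lower bound reflecting the early labelling window. The size of the shortfall cannot be calculated from this design.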